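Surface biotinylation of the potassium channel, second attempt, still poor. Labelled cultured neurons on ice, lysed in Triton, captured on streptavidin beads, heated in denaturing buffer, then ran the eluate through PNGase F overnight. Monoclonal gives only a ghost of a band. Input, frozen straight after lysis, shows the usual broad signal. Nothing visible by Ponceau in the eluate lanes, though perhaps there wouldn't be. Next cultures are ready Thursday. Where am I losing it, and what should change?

I'd suspect the elution first. If that was the PNGase kit's denaturing buffer, its 0.5% SDS may release little from streptavidin, particularly with noncleavable biotin. Heating can also aggregate channels, and your input escaped both that step and the overnight digest, where proteolysis or loss of the epitope could erase the signal. Blank Ponceau is normal here.

Before Thursday, split leftover input into untreated, heated-only, overnight mock and PNGase F samples. Loss after heating suggests aggregation, so check the well and use gentler heat. Loss after the mock incubation calls for protease inhibitors and a one-hour digest. Loss only with enzyme means trying an antibody against a cytoplasmic epitope. PNGase F converts glycosylated asparagine to aspartate, so a monoclonal whose epitope spans that site may stop binding even if it doesn't need the glycan. If all four samples survive, look at elution and capture, and re-extract the old beads if you kept them.

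On Thursday, label with freshly dissolved sulfo-NHS-SS-biotin at 0.5 to 1 mg/ml in PBS with calcium and magnesium for 30 minutes on ice, then quench with glycine. Elute in sample buffer containing 2% SDS and 100 mM DTT for 30 minutes at 37 °C, and skip PNGase F unless you need it.

Run input, unbound fraction and eluate, also probing for a surface protein such as GluA1. If that fails too, fix labelling or capture. If it works, your channel's surface pool may just be small, so pool more wells.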